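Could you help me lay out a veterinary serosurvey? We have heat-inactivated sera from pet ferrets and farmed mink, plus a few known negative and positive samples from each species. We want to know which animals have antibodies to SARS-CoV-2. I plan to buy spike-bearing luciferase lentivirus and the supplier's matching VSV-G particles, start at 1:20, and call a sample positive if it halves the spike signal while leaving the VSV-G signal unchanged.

Change that rule before ordering, because it could reject truly positive ferrets. Their serum can neutralize VSV-G without any VSV exposure, and neither heating nor receptor-destroying enzyme reliably prevents this.

Obtain matching particles bearing RdPro, a modified RD114 envelope, as your starting control for ferrets. Both envelopes are reasonable with mouse serum, but mink need their own comparison of the two.

Run your known positives and negatives against both controls from 1:20 through the last dilution, under the survey's exact conditions. For each virus, subtract background, divide by the background-subtracted no-serum signal, and multiply by 100. For each species, keep an envelope that stays around 100% without sloping, using the spread of no-serum replicates as your tolerance. Only then write the positivity rule.

If VSV-G alone dips while RdPro holds and negative sera spare the spike particles, the spike titers can stand. If both controls dip, look for toxicity or general inhibition.

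The ferret evidence is slim and comes from influenza work, so your pilot must verify RdPro as well.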